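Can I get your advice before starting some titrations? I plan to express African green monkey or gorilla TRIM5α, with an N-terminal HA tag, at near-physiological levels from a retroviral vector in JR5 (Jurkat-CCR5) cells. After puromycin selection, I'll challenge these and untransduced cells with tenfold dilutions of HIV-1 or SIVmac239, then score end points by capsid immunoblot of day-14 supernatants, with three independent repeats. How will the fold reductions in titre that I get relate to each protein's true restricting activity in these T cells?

TRIM5α recognizes incoming capsids through its C-terminal SPRY domain, assembles around them and blocks infection, usually before reverse transcription finishes. In a 14-day culture it acts at every round of spread, so your end point measures how much extra inoculum is needed to establish detectable replication despite that repeated block.

The HA tag is worth a moment's thought because it sits near the RING domain. To mislead you, it would need to substantially disturb folding, assembly or turnover. However, it is only nine residues long, lies at the opposite end of the sequence from the capsid-binding domain, and is generally compatible with TRIM5α restriction. Both proteins also carry the same tag, so I would keep it.

Your fold reductions should therefore be a fair measure of each protein's ability to restrict spreading infection in JR5 cells, and near-physiological expression makes them more relevant than overexpression would. Stronger restriction will give a larger end-point shift, and a clear difference between the monkey and gorilla proteins can be credited to their activities at comparable expression.

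Report the values as reductions in day-14 replication titre, since they can greatly exceed the block per entry event. For illustration, a fivefold block compounded over four rounds leaves roughly 600-fold less virus, although the end-point shift need not equal that figure. With tenfold dilutions and three repeats, expect about one log of resolution, so shifts of two logs or more will be convincing, while a weak restrictor may score close to the untransduced cells.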